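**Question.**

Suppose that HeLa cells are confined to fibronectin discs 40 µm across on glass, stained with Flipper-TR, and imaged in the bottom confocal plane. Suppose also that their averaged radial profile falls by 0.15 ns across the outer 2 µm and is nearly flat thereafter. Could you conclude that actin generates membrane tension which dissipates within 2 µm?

**Model answer.** The entire effect occupies the margin of the measured structure. There, unresolved material lying alongside can be mistaken for part of the structure itself. Loose pigment accompanying a purified photosystem does this, appearing in its spectrum as though built in.

The corresponding material here is probably unattached membrane that turns upward inside the optical slice. Its contribution would exaggerate actin-driven tension and lend it a falsely short range.

The conclusion is therefore unsupported. On glass, adhered HeLa membrane reads about 4.7 ns against roughly 5.0 ns for free membrane, a gap near 0.25 ns. A 1–2 µm rim occurs without actin dynamics, whereas protrusion produces a roughly linear decline beyond it over about 10 µm, which may be weak in slow-moving HeLa.

Repeat on identical discs with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Subtract the arrested profile from the untreated one at each distance, and attribute to actin dynamics only the gradient that remains.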